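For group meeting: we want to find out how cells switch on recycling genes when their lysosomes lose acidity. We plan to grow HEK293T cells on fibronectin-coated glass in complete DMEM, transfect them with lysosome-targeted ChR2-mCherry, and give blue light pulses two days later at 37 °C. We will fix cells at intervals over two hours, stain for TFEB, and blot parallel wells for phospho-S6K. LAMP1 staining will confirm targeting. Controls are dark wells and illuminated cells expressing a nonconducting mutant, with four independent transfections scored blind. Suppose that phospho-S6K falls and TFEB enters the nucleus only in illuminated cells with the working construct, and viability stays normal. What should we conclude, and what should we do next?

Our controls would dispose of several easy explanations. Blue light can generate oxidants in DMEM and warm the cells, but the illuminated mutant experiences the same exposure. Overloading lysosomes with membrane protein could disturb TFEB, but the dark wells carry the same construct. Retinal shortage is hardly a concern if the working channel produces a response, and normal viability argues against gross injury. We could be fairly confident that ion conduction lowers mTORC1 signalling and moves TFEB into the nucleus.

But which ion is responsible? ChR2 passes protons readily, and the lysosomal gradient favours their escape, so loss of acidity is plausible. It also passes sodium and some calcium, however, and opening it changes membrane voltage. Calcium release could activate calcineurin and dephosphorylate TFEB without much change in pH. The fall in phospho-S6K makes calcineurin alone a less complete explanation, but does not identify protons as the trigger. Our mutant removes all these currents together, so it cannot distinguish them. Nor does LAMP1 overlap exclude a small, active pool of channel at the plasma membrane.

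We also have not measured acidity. With the pump still running and several ions moving, do we even know the sign of the change? One would predict a rise or little effect, and only experimental evidence, so far limited, suggests otherwise. Lysosomal ChR2 in HEK293T cells initially lowers luminal pH, within about one to three minutes, and the expected rise appears when V-ATPase is blocked. It nevertheless inhibits mTORC1 and moves TFEB, so our result could come from lysosomes that have gained acidity. How long that shift lasts is uncertain.

For now, we can say that channel activity drives TFEB entry, with calcium and voltage still candidates and gene induction untested. We cannot call it a response to deacidification. The next experiment is to load pHrodo Red dextran, which can be read with little activation of ChR2, and record it from the first pulse across our time course. If it brightens while the illuminated mutant stays flat, we are acidifying, and we should pursue our original question with lysosomal NpHR3.0 after verifying that it raises pH.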